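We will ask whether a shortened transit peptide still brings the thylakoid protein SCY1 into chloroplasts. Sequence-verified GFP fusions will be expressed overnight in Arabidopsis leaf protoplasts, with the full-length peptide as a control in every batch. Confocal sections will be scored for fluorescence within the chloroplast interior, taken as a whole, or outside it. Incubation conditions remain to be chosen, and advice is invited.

Variation between protoplast batches would be the usual objection, but each batch has its own positive control.

I paused instead over the cargo's two-stage route. When cell conditions halt a later stage, a properly addressed protein collects at an intermediate stop, which can be misread as its destination. SCY1-GFP does this in dark protoplasts, remaining in the stroma, whereas light lets it reach thylakoids.

That misleads only if the score distinguishes those two places. Here both count as the chloroplast interior, and import itself continues without light. The protein may well stall, but no cell will change category as a result.

I recommend the customary incubation, in W5 for 12 hours at 22 °C in darkness. The authors can then compare the two peptides directly and report whether the shorter one supports import.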